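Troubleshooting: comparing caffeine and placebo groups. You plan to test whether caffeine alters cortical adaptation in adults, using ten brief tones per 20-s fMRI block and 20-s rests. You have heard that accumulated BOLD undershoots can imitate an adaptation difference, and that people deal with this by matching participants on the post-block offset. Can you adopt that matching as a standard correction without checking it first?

No. Matching is the place to start when offsets differ, but you cannot count on it to remove the undershoot's contribution. The modeled effect itself is clear: with this timing, weaker undershoots subtract less from later responses, raising the plateau with little onset change and no adaptation. Whether caffeine does that is something to check in your data.

Calculate percent change against the mean of −4, −2 and 0 s from block onset. Average 4–6 s for the onset response, 12–20 s for the plateau and 26–30 s for the offset, and verify the windows with both arms combined. Judge each difference by its confidence interval.

With comparable onsets and offsets, skip matching, because a plateau gap already points toward adaptation. With unequal offsets, show the plateau comparison both before and after matching. If the gap contracts, test whether summed undershoot differences from isolated tones predict it before blaming undershoot. If it remains and onsets agree, conclude that altered adaptation is likely to be at least part of caffeine's effect.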